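Nanovials are meant to reveal which cells secrete an antibody, by holding each cell in an open particle that captures its output. During bulk loading, though, antibody drifts between particles, and non-secretors acquire a signal.

My other reading concerned puromycin, which tags new proteins to show synthesis inside axons. Axons can light up when only their cell bodies are treated, possibly because tagged protein or the tag itself travels. Both methods can confuse a destination with a source.

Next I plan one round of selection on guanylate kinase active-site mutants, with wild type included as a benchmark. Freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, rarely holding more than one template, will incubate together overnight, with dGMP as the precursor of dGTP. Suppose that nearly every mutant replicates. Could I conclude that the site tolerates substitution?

Replication shows where nucleotide was used, and anything mobile may have been made elsewhere. Wild-type liposomes correspond to the secretors or cell bodies, and mutants to the places receiving their output. With these lipids, inactive templates amplify alongside producers, probably on leaked nucleotide, charged though it is. I could end up calling an essential residue dispensable.

I'll therefore start with 30 mol% cholesterol, reducing the other lipids proportionally. Because some cross-feeding persists, I'll load wild type and a known dead mutant separately, then run them alone and mixed 1:1 after the last thaw, with DNase outside. The dead mutant's gain on mixing, measured by specific qPCR, will indicate how much replication can be borrowed.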